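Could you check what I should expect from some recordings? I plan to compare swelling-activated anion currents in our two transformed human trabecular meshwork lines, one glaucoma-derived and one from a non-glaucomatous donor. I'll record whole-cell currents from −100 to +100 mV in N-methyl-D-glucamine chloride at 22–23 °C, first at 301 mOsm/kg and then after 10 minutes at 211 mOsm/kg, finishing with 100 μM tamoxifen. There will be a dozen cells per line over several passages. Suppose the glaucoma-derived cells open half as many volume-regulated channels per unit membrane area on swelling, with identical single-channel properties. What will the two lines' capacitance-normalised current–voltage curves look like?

You should expect curves of the same shape, with the glaucoma-derived line carrying half the swelling-activated current density at every voltage. Whole-cell current is the number of open channels multiplied by the single-channel current, and dividing by capacitance removes differences in membrane area.

At 301 mOsm/kg, both lines should have small, shallow curves. After 10 minutes at 211 mOsm/kg, both should show much larger, moderately outwardly rectifying currents. These will reverse near the chloride equilibrium potential, about 0 mV if chloride is symmetrical. For illustration, if swelling adds +60 and −30 pA/pF at +100 and −100 mV in the non-glaucomatous line, it will add +30 and −15 pA/pF in the glaucoma-derived line. Any inactivation at strongly positive voltages should look alike, so measure at the same early point in each step. Tamoxifen at 100 μM should bring both curves back towards baseline.

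Could having just one transformed line per donor type undo this? The difference might indeed originate in transformation or donor background, which would matter if you later attributed it to glaucoma itself. But you are asking what these two lines will show given a twofold difference in open-channel density, and the origin of that difference does not enter the calculation. Half as many identical open channels carry half the current, whatever the reason.

The straightforward prediction therefore holds. Subtract each cell's isotonic curve from its hypotonic curve, since shared background current will make the raw ratio slightly greater than one half. Within cell-to-cell scatter, the glaucoma-derived mean curve will be the other scaled by 0.5, with the same reversal potential and rectification.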